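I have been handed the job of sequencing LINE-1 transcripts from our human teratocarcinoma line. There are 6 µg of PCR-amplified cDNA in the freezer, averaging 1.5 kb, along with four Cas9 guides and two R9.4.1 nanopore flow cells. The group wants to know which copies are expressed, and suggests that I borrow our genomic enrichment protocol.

Amplified cDNA is crowded with ends, twenty times more here than in the same mass of 30 kb DNA. Phosphatase spares their 3′ hydroxyls, which apparently still accept adapters, so the borrowed protocol could leave over half my pores showing adapter.

I'll first block 2 µg with terminal transferase and ddGTP for two hours at 37 °C, heat-inactivate and purify. Then I'll dephosphorylate, cut, digest the bound Cas9 for roughly fourfold more yield, and inactivate the protease before tailing and ligation. The mechanism is unproven, so I'll check that adapter occupancy nearly vanishes.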